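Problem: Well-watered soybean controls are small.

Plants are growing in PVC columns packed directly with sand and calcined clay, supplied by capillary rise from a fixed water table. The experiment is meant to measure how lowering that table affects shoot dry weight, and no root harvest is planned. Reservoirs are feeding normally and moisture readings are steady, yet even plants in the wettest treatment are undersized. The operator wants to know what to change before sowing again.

The mix is touching bare PVC. Soybean grown this way can stay small and root shallowly despite adequate water. Check root depth in several controls, then repack all columns, including borders, inside open-bottomed polyethylene sleeves, keeping the mix in contact with the mesh beneath. Do this even for shoot-only work. The effect is unexplained and documented in only one system, so confirm it with replicated sleeved and unsleeved columns.

Also raise plants to maturity in your exact clay product. Steady moisture does not clear it, since a clay that wicks properly can still produce dead leaf spots and premature death.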